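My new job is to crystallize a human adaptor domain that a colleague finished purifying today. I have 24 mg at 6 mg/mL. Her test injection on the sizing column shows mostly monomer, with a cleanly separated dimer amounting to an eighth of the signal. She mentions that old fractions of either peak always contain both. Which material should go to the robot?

Merging is tempting, but resolved peaks mean slow exchange, and perhaps only one form crystallizes, while still fresh. That small dimer could also dominate after a few days, giving me enough for full screens. I'll separate and screen half today, leaving half concentrated at 4 °C. I'll measure dimer area over combined peak area daily for at least three days, stopping if the protein deteriorates. At the plateau I'll rerun the preparative column and immediately set matching trays from each peak. Precedent is thin, so I won't assume the dimer wins.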